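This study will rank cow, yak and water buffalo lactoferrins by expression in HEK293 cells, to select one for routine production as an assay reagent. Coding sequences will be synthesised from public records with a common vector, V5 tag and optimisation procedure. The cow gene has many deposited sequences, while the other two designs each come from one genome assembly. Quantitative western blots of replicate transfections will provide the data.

A protein will enter the ranking only after its sequence has been independently confirmed. Otherwise, a small database error could pass for a species trait despite near identity and uniform constructs. The precedent is rhesus lymphocryptovirus glycoprotein H, whose RefSeq version is full length but expresses very poorly because an apparent assembly error near position 614 alters several residues, including a cysteine. That is a single gene and says little about how often this occurs.

First, we will trace each record to its submission and obtain a sequence derived from different reads, sequencing source material if needed. Second, we will align both translations with several lactoferrins and review every disagreement. Missing conserved cysteines, unexpected prolines and mismatches clustered beside a gap will trigger inspection of the native DNA for a briefly shifted frame. Third, we will build the version favoured by independent reads and conservation, retaining any disputed original as a control.

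Rankings will use unsaturated signals from serial dilutions, normalised to total protein. If a validated protein remains low, we will examine transfection and solubility before reporting a biological difference.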